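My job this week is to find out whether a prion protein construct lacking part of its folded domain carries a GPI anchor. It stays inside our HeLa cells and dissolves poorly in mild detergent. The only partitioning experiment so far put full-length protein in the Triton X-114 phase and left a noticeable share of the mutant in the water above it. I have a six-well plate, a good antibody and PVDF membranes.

Poor solubility makes that aqueous band ambiguous, since aggregation may hide an attached lipid. The order of work matters most: I must unfold before the first separation, then use that separation to get rid of the denaturant.

1. I will make PBS, pH 7.4, with 2% Triton X-114 for lysis and 0.1% for washing. Every separation means 10 minutes at 37°C and an unchilled 10-minute spin at 21,000 × g.
2. I will lyse one well in 400 µL on ice for 30 minutes, clear it at 16,000 × g for 2 minutes at 4°C, and save some for native partitioning.
3. Two tubes each get 120 µL lysate and 120 µL of 6 M guanidine hydrochloride, making 3 M, and stand for 45 minutes at room temperature.
4. Each receives 150 µL lysis buffer and 1,000 µL wash buffer. Guanidine is now around 0.5 M, still too high for the anchor-cleaving enzyme PIPLC. I will therefore separate and draw off the aqueous phase thoroughly.
5. To the remaining 50 µL or so, I will add 550 µL wash buffer and chill until clear. That leaves 0.5 M × 50/600, or about 0.04 M.
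6. One tube gets 8 U PIPLC, and both sit for 2.5 hours at room temperature.
7. After separating again, I will add 30 µg BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer and blot equal proportions.

Comparing native and denatured samples will reveal any masking. Transmembrane proteins also favor detergent, so my call rests on PIPLC-dependent loss from that phase, supported by slightly slower migration. The aqueous gain may be small because delipidated protein sticks poorly to PVDF.

I will reprobe for an endogenous anchored protein. If it has not shifted, I need another wash and possibly fresh enzyme. These are lightly tested starting conditions, so I will not report a percentage anchored.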